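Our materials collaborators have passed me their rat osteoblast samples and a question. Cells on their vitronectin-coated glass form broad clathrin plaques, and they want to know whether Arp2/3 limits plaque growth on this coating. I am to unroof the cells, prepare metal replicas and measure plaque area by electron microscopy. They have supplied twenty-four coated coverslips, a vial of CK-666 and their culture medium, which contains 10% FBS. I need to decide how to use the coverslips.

The tempting plan is to put the drug straight into their medium. But branched networks remain plentiful under CK-666 when serum is at 2–10%, and I might wrongly tell them that Arp2/3 hardly matters. Whether serum disables the compound or stimulates the complex is unsettled.

I'll make three groups. Two will sit in 0.1% FBS for about 18 hours, then stay at 0.1% for 4 hours with either 200 µM CK-666 or the equivalent DMSO. Their difference is my drug effect. The third will remain in full serum with vehicle, showing how much plaque growth comes from starvation alone. I'll unroof in ice-cold buffer and fix immediately, since branches regrow quickly after washout.

The support for this regimen is qualitative, so my own images must show that it worked on this coating. Before outlining anything, I'll count what share of plaques border branched actin in each group, ignoring unbranched filaments. I want networks in the controls and few after treatment. If the osteoblasts only stay attached with serum, I'll leave it in and describe the inhibition as partial.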